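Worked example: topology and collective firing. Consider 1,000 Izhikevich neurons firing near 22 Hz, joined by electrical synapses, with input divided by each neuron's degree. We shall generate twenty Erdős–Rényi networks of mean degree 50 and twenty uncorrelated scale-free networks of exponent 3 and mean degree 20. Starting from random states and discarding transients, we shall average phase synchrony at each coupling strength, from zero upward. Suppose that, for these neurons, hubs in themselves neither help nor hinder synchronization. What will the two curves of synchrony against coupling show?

The two curves should look much alike. Both will start at the asynchronous baseline and rise to strong synchrony over a similar range of coupling, although they need not coincide exactly.

Dividing by degree means that each neuron responds to the average voltage difference between itself and its neighbours. At a given coupling, a neuron with 50 neighbours therefore receives no stronger pull than one with 20. In both ensembles those neighbours are drawn from across the network, so their average approximates the same population signal.

Could the lower mean degree separate the curves even though hubs do not? It would have to make the scale-free networks appreciably more local, with long paths or tightly knit neighbourhoods. Typical paths are roughly two steps in the Erdős–Rényi networks and between two and three in the scale-free ones. Clustering is about 0.05 in the former and also only a few per cent in the latter. Both remain well mixed, far from a lattice in which patches could synchronize separately. Twenty neighbours give a somewhat noisier sample of the population than fifty, which may shift or round the onset modestly, but should not change its general form.

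With the same neurons receiving nearly the same effective input, and hubs contributing nothing of their own, the two topologies will give similar synchronization transitions.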